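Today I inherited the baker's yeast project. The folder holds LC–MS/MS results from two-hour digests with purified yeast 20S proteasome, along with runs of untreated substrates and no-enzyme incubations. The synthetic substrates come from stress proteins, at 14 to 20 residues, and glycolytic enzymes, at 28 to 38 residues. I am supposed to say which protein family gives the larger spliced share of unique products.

My first thought was to pool each family, but family tracks length here. Although longer substrates allow more pairings, they mostly add ordinary internal fragments. Products keeping an original end are spliced far more often, roughly half versus an eighth, so the stress peptides could win just by being short.

I need clean lists first. Subtracting no-enzyme hits will miss deletion impurities that look spliced once cut. I will find faulty precursors in the untreated runs, discard products sharing their junctions, and retest key hits with independently synthesized substrate.

Then I will call a product terminal if any piece includes its substrate's first or last residue, flagging uncertain mappings. For each substrate I need the terminal spliced fraction T, the internal spliced fraction I, and the terminal proportion of all products w. The total is wT + (1 − w)I.

I will compare families on T and I, resampling whole substrates for intervals. Those rough levels may not hold in yeast, so I will plot all three against length. If only w differs, I cannot claim a family effect.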